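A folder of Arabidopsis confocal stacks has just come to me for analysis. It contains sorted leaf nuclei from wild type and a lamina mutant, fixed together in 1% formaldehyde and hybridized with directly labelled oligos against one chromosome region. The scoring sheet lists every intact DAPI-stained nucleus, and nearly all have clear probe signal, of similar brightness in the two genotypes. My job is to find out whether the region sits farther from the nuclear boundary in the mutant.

Before measuring, I want to be sure that the visible signals represent both populations. Formaldehyde can hide a FISH target in a mutant at a concentration that works perfectly well in wild type. That would show up as blank mutant nuclei, or as a small bright minority among many faint ones, and I would then ask for a series of lighter fixations in both genotypes.

The scoring sheet settles this. Nuclei were listed by DAPI, so failures had every chance to be counted, yet detection is nearly complete and equally strong on both sides. This fixation works for this probe in these plants. I have no reason to request new material or less formaldehyde.

I will go ahead with the stacks I have. After masking the genotype labels, I will segment nuclei and signals with one set of rules and measure the shortest distance from each signal's centre to the boundary. I will also express it relative to nuclear radius, since lamina mutants can have smaller nuclei. Then I will compare genotypes across biological replicates and include the detection rates in my report.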